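When a measurement responds to two things, a difference in one is easily credited to the other.

Some memory tests count calling a lookalike picture "new" as noticing a change. People who fail to recall the original give that answer too. A category of pictures that comes to mind less readily can therefore seem to be better discriminated.

Among Arabidopsis families infected with Verticillium fungus, the least stunted can be the most colonised. Development speed probably links the two, since fast families tend to keep their height and carry more fungus. Height then reports pace while being read as resistance.

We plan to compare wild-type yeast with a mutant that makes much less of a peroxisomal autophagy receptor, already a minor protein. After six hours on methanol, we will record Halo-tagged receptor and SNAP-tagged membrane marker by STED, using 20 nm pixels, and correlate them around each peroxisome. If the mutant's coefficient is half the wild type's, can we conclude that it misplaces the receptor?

The strains differ in how much there is to detect, and noise weakens any correlation, so a poorer signal passes for a looser relationship. Receptor quantity is the counterpart of forgetting or developmental pace. With few molecules labelled and few photons per spot, the mutant's profile probably reflects chance detection. Correctly placed receptor could thus be declared misplaced.

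As in the memory test, the remedy begins with collecting different data. STED may show where a scarce protein lies without yielding a profile fit for correlation. Move Halo to the membrane marker, since it labels better than SNAP, and use STED to trace that outline. Measure the receptor as a GFP fusion in confocal mode, checking registration. This preference rests on observed signal quality, so pilot it in the mutant, then compare strains at matched organelle size with receptor intensities reported.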